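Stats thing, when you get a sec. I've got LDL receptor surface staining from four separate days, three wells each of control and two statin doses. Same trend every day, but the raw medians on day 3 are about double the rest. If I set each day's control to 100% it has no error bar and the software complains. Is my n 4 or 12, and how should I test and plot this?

Your n is 4, because the days are independent experiments and the wells are technical replicates.

1. Subtract background staining if measured, log-transform each well's median and average the triplicates, giving one value per condition per day.
2. Run a repeated-measures one-way ANOVA matched by day, then Dunnett's test comparing each dose with control. Using logs and matching absorbs day 3's doubling, so keep that day.
3. Back-transform the differences to report fold changes with 95% confidence intervals.

Plot the four values per condition on a log axis, with lines joining each day's points. Percent of control is also fine for display, with control as a reference line at 100%. Just run the test on the unnormalised logs, since the control's zero variance is what upsets your software.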